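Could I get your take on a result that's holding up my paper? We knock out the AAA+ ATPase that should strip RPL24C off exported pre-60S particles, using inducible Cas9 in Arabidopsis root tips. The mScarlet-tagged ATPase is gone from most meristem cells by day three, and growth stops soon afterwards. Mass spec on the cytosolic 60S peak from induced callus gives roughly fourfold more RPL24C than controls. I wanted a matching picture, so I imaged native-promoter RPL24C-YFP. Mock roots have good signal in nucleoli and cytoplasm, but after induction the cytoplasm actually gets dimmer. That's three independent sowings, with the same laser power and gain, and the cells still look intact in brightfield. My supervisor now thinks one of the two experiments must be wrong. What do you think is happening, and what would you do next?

Both experiments could well be right, since cytoplasmic RPL24C-YFP can dim when release is blocked. Your mass spec measures RPL24C bound to 60S particles, whereas YFP reports the total, bound or free. Mock cytoplasm is already bright, so the bound pool can grow while the total falls. Why it falls is unclear, but arrested cells may make less, degrade more or become more vacuolated.

For your picture, use YFP-NOG1-1, with BUD20-YFP as a fallback. NOG1-1 is normally nucleolar and, judging from yeast, leaves the particle only after RPL24C, so the block brightens a dark cytoplasm. Check that baseline in mock roots. Other maturation defects could also trap it, so keep your mass spec alongside, checking it for NOG1-1 and BUD20 enrichment.

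Image every 12 hours from day one through day three, comparing mScarlet-negative cells with positive neighbours, which make excellent internal controls. Exclude vacuoles and measure nucleoli and cytoplasm separately. Score background-subtracted cytoplasmic gain, since nucleolar loss alone raises the cytoplasmic to nucleolar ratio.

Meanwhile, run gradients from mock and induced RPL24C-YFP seedlings, using roots if possible. Blot the input, free fractions and 60S peak with anti-GFP, normalising the peak to a core 60S protein. A higher bound share with a lower total would reconcile the results. Include wild type as an antibody control.

If the fusion doesn't shift, callus and roots may respond differently, or the tag may be cleaved or interfere with binding. Look for free YFP near 27 kDa, then repeat in reporter callus. A shift there points to a tissue difference. If neither shifts, follow the endogenous protein by targeted mass spec.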